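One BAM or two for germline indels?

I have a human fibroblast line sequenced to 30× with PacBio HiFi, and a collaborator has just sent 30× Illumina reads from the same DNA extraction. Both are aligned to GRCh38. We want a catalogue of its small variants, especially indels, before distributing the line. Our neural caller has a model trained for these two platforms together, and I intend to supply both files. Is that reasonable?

Check first how accurate your long reads are, because that largely decides the matter. Yours are HiFi at 30×, so go ahead with both files.

A second dataset does harm when shallow, noisy reads, such as 10× R9.4.1 Nanopore, join Illumina coverage that was sufficient already. Those reads disagree about the lengths of homopolymers and tandem repeats, and can double or triple the error even with a suitably trained model. Your long reads are both deep and accurate, so that source of trouble is missing. Adding Illumina to HiFi at this depth tends to improve indel calls, removing perhaps half the error left by HiFi alone.

Reports vary between groups and callers, so include the routine validation you would give any pipeline. Take a reference sample with known variants that the model never trained on, match your coverage, and call it from each platform and from both. Look at SNP and indel F1 separately, and confirm that the combined run beats the better single platform for indels.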